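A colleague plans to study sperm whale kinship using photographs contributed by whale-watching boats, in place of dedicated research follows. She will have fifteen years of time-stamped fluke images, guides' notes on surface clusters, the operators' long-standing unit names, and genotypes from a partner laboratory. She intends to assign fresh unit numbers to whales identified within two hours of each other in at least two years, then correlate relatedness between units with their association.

**Review:** The main change I recommend is to keep the operators' names and follow association annually. Her rule ignores time apart, and a link made early lasts for all fifteen years. Fresh numbers could therefore erase a gradual merger or cover two matrilines often sighted separately. Both are known in one intensively watched Eastern Caribbean population. Their frequency elsewhere isn't established, but the rule has the same blind spot with tourist photographs.

She should regard her numbered units as provisional. Within each, for every well-observed year, she can compute the half-weight index 2x/(a+b). Here x is the number of days a pair shared a surface cluster, and a and b are the numbers of days each was identified. Dividing the network by eigenvector modularity suggests subdivision when modularity exceeds about 0.3. Assignments with absolute eigenvector values below 0.1 are doubtful. This is a usable search, though it isn't established that applying it to all units improves the list.

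She should then test subsets drawn from the operators' names or another year, so that accidental groupings cannot validate themselves. For each year, with mother–calf pairs removed, she should compare how often pairs are identified on the same day between and within subsets. Much lower rates between them show a gap. They do not show that the whales separated, since a boat may photograph only part of a widely spread unit. Poorly covered years should be reported as having unknown cohesion.

Units with no gap can stay. For formerly distinct units that steadily become almost inseparable, two labels and a merger date will serve. For a continuing or irregular gap, one unit with labelled subsets is the first thing to try. No threshold between these patterns is established, so the kinship tests should be run pooled and split.

Lastly, a single closely related, merging pair can account for most of a weak correlation. She should proceed with these changes and report the correlation with and without any such pair.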